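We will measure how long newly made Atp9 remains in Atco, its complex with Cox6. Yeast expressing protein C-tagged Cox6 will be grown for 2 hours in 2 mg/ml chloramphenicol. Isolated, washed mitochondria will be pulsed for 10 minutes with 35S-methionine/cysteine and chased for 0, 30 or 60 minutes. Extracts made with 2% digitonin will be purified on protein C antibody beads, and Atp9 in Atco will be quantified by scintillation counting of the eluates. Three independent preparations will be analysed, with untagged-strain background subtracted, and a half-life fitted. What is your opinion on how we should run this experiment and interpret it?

Suppose I obtained a reproducible half-life with low untagged background, and it was wrong. The step I would suspect is equating eluate counts with Atp9. Isolated mitochondria label all their translation products, and a scintillation counter cannot tell them apart. Cox6 is a cytochrome oxidase subunit that also joins assembly intermediates containing newly made Cox1. Digitonin preserves these, along with assembled oxidase and its supercomplexes, which can bring labelled Cox2, Cox3 and cytochrome b. All of this binds through the tag, so subtracting the untagged strain removes none of it.

Could that contribution be small enough to ignore? I doubt it. Cox1 is about seven times as long as Atp9 and has many more methionines, so even a modest molar amount would supply substantial counts. Chloramphenicol pretreatment may favour Atp9 labelling, but it also builds up nuclear-encoded partners for oxidase assembly. Worse, Cox1 can remain with Cox6 as it matures, so its signal could persist or rise while Atp9 leaves. A native gel alone would not settle this, because Cox1 intermediates can overlap Atco.

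I also wonder whether labelled Atp9 keeps entering Atco after the pulse, which would flatten the early decay. Stopping translation with puromycin and excess cold amino acids limits this, although three time points could barely distinguish a lag from a plateau.

As planned, the experiment will measure total Cox6-associated radioactivity and will probably overestimate how long Atp9 stays. I would separate the eluates by blue native electrophoresis followed by SDS-PAGE, then phosphorimage the Atp9 spot at the Atco position, distinguishing it from any SDS-resistant ring. I would normalize to recovered Cox6, add points at roughly 10 and 20 minutes, and follow Atp9 in total extracts to distinguish ring assembly from degradation. Only that Atp9-specific decay should be fitted, and reported as an apparent half-life in isolated mitochondria.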